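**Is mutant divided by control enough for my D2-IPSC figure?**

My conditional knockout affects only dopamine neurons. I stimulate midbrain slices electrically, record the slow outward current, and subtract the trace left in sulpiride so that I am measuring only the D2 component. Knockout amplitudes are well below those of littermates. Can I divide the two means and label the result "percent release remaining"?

**Best answer**

That will probably read too high. Sulpiride identifies the receptor, but norepinephrine axons recruited by your stimulus activate that receptor too, and your knockout leaves them working. They matter little in littermates yet can account for something like half of a small knockout current. The evidence for that figure is narrow, so you need new recordings to find yours.

For each genotype, patch one cell per slice and evoke a response every minute. Take a three-peak baseline average (B). Wash in 1 µM UK14,304, which turns down those axons via α2 autoreceptors, and take another average (U) once things settle at around eight minutes. Then swap to 1 µM idazoxan for eight minutes or so. A rebound tells you the cell wasn't simply fading.

Put 100 × mean U(knockout) / mean U(littermate) in the figure, averaging by mouse first, and keep the B ratio next to it. Both groups should lose similar picoamps, with knockouts losing the larger percentage. I would label the axis "UK14,304-resistant D2-IPSC", since current is an indirect measure of release.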